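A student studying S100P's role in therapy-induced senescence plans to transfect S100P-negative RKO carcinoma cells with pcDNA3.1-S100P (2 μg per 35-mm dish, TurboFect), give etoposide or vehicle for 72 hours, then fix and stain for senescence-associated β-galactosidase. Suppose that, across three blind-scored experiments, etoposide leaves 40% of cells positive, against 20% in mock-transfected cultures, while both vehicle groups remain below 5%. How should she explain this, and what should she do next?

I would first check what the mock cultures received. TurboFect and plasmid DNA can both stress cells, so an empty-vector mock is a better match than reagent alone. That stress would have to double the etoposide response while leaving vehicle cultures below 5%. Such an interaction is possible, but the low background gives no sign of it, and the reagent is shared. Etoposide's solvent, fixation and staining are also common to both arms, and crowding should most affect the vehicle dishes, which remain largely negative.

Etoposide also kills cells, and washing removes the dead ones, so her percentage describes survivors. S100P could raise it by helping damaged cells survive into arrest as well as by promoting arrest directly. Either could contribute substantially, and both would be effects of S100P.

The CMV promoter may produce a lot of protein, but RKO has no endogenous level to exceed, and the experiment asks what adding S100P does. Dose matters when she extends the finding to tumours that express it naturally.

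She should report that ectopic S100P increases the proportion of cells with a senescence-like phenotype after etoposide, without appreciably inducing it alone. Next she should confirm durable arrest after drug washout using EdU, p21 and lamin B1, co-staining for S100P and including empty vector if that was not her mock. Absolute cell counts, an apoptosis assay and colony outgrowth will show whether S100P favours senescence over death and whether cells later escape. Knockdown in an S100P-positive line would then test its role at natural levels.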